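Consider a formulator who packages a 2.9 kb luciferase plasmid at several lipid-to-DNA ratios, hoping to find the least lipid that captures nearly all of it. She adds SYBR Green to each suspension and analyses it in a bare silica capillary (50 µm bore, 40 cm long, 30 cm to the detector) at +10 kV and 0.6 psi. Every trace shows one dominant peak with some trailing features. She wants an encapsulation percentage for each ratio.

A quick reading would score every preparation as fully encapsulated and favour the lowest lipid ratio, however much DNA it left outside. Under normal polarity, unpackaged plasmid is buried in the signal of the stained particles. The fact that free mRNA separates under these conditions is no guide to DNA.

The remedy is to suppress electroosmosis and invert the field. The capillary is treated for one minute with a dynamic neutral coating and filled with 25 mM Tris (pH 8.0) containing 1:10,000 dye. Stained samples are then separated at −10 kV with 0.6 psi toward the detector. Free plasmid appears at about 2–3 minutes, clear of the particles at 4–7.5 minutes. Because experience covers few formulations, the assignment should be tested with a plasmid spike.

Packaging dims fluorescence, so raw area fractions exaggerate free DNA. The early peak is instead calibrated with matrix-matched standards, both in intact material and after complete release with propanol. Using dilution-corrected concentrations, percent encapsulation equals 100 × (1 − free / total).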